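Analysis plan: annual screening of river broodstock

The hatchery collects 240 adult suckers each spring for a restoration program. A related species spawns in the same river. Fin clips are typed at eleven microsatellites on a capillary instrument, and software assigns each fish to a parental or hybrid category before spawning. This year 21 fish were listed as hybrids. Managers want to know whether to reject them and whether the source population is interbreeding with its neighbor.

The 21 fish will be held separately as putative hybrids while we establish whether any is of mixed descent. Taking the list at face value could discard sound broodstock. On panels this small, NewHybrids can misassign around one pure individual in ten, probably because recurrent mutation produces equally long alleles in both species. Well-converged runs offer no protection. The figure has narrow support and may be lower with stricter thresholds or diagnostic loci, so the decision will rest on our own calibration.

**References.** We will genotype pure fish of each species from nearby and remote drainages.

**Primary test.** From these we will simulate both parental classes, F1s, F2s and both backcrosses, and pass them through the unchanged screening procedure. With f defined as the proportion of simulated parentals listed as hybrids, an entirely pure intake should yield 240 × f false listings. If 21 lies within the uncertainty of that number, the screen has not established hybridization.

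**Stability.** Each fish will be assessed in both NewHybrids and Structure (K = 2). Because Structure can overlook true hybrids, a listing by NewHybrids alone will count as unresolved. Runs will be repeated with references included, with them excluded, and on partial batches. Listings that shift will be marked unreliable.

**Confirmation.** Held fish and references will be typed at thousands of SNPs. Confirmation requires mixed ancestry and an intermediate score on the principal component dividing the species.

**Timing of exchange.** We will compute D = (ABBA − BABA)/(ABBA + BABA) for remote target fish, local target fish, the local relative and an outgroup, in that order, and test it by block jackknife. Current local gene flow predicts a positive value. Comparable sharing in both locations suggests past exchange or none, and foreign mitochondria alone will not count as current interbreeding.

If SNPs reveal no admixture, the fish will be cleared and we will report support for strong isolation.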